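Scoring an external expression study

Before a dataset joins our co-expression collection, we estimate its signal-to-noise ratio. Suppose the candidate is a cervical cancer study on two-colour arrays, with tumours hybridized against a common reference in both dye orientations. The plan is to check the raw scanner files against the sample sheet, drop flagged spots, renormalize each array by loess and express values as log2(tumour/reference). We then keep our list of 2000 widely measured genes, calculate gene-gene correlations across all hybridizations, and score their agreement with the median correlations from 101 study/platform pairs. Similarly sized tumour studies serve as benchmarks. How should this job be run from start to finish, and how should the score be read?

The score works because genes that share a programme, such as proliferation or immune infiltration, covary in many studies, while noise weakens those correlations. Checking the scanner files establishes which channel holds the tumour, so that log2(tumour/reference) points the same way on every array.

Could pooling the two dye orientations still depress the score? Loess removes intensity-dependent bias, but leaves some gene-specific bias that changes sign with orientation. To reshape the correlations, this would have to rival the differences between tumours across many genes. As a rough estimate, residual bias is 0.1 to 0.2 log2 units, against a between-tumour standard deviation of 0.5 to 1. Variances go as the square, so that is typically around 5% of the total. A few strongly biased probes will correlate spuriously, but agreement over about two million gene pairs should move only slightly. The orientations can stay together.

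Run the job as planned. Verify samples and channels, drop flagged spots, apply loess and form consistently oriented ratios. Keep the 2000 genes, correlate each pair across all hybridizations where both were measured, and score agreement with the median correlations. Choose benchmarks by the number of distinct tumours, since dye swaps repeat the same biology.

Read the score as a relative measure of signal-to-noise. A value within or above the benchmark range supports inclusion, while one well below it indicates weak recovery of shared co-expression.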